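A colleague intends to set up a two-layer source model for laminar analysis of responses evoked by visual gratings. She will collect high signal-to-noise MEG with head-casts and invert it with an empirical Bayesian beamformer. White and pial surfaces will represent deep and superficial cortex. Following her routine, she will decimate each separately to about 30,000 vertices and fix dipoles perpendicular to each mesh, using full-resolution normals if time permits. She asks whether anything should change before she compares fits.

The decimation and orientations should both change. Link vectors between matching white and pial vertices fit better than decimated normals, including in two-layer models. Refined normals help less consistently there, and negligibly on the white surface alone. Separate decimation would destroy the pairs that links require.

She should remove vertices from the pial mesh, retain the same ones in the white mesh and share the triangulation. For each pial position p and white partner w, she should orient both layers' dipoles along (p − w)/‖p − w‖, then recompute the lead fields before comparing fits.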